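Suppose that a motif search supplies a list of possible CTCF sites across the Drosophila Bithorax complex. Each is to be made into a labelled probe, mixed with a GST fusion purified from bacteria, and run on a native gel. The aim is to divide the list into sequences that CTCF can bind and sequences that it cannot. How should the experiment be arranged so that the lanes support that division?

A shifted band arises when enough probe stays attached to protein during electrophoresis to be seen above the free DNA. Each lane thus reports on one probe with one preparation under one set of conditions.

1. Start from how the preparations behave. At equal mass, full-length GST-CTCF binds some Bithorax sites that a fusion of its 11 zinc fingers misses. Other sites shift with both.

2. It follows that a blank fingers-only lane has two readings: the whole protein would also fail, or it would bind. The lane cannot distinguish them, so the convenient shortcut of using only the DNA-binding domain cannot exclude a candidate.

3. A positive control does not separate those readings either. It merely shows that the control is among the sites the fingers can bind.

4. The ambiguity is removed by putting the whole protein in the tube. Bacteria produce it in active form, and 0.2 μg per reaction is the starting amount. Any earlier fingers-only negatives must be tested again with it.

5. Complexes must be able to form. Incubate radiolabelled 150–250 bp probes with protein for 15 minutes at room temperature in PBS, pH 7.4, containing 5 mM MgCl2, 1 mM ZnCl2, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/μl poly(dI-dC). Resolve them on 3.5% native polyacrylamide in TAE for 3 hours at 4 °C and 12 V/cm.

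6. A band could come from the tag or from indiscriminate binding, and a blank from a failed reaction. Hence GST alone and an unrelated probe must be negative, and a known site positive.

7. The tube contains no chromatin. Most Bithorax sites that shift are enriched by chromatin immunoprecipitation, but some show little or no enrichment, so occupancy needs that separate measurement.

Divide the list using the controlled full-length lanes, calling shifted probes bound in vitro and the remainder unbound under these conditions.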